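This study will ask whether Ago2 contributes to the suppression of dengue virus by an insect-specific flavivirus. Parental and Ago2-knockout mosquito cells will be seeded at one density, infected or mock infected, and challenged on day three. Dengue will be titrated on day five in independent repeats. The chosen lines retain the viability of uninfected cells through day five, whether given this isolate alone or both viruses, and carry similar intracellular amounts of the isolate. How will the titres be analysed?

The analysis will compare the lines directly. Such a comparison becomes misleading when the first virus injures the RNAi-deficient cells, as acute Binjari infection does in Ago2-knockout Aag2, or when the lines carry unequal amounts of it. Here both remain healthy until harvest and their loads match, so the standard design is sound.

Titres will be converted to log10 values. Within each line and repeat, suppression will be calculated as the mean for dengue-only wells minus the mean for doubly infected wells. The primary outcome will be parental suppression minus knockout suppression. We will report its mean across repeats with a 95% confidence interval based on the t distribution, treating the independent repeat as the unit of analysis. The smallest biologically meaningful difference will be fixed before titration.

An interval wholly above zero will support a contribution from Ago2. A wide interval spanning zero will be called inconclusive. If both lines suppress dengue and the interval excludes any meaningful difference, we will conclude that Ago2 is dispensable for exclusion under these conditions.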